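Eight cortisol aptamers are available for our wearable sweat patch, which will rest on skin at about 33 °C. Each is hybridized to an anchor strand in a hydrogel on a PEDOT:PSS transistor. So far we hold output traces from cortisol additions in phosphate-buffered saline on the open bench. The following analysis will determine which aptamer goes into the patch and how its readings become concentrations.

Before ranking any aptamer, we will titrate all eight in artificial sweat at 33 °C, and also at 21, 25, 30, 35 and 37 °C. Cortisol is neutral and registers only when binding rearranges the DNA. Since the unbound conformation varies with temperature, bench traces may hide a good candidate or point the wrong way, even after baseline correction.

**Measurement.** Once the baseline settles, we will raise the concentration about every 15 minutes. Runs will be in triplicate with a nonbinding control, and amplitudes will be compared on the same device.

**Fitting.** For each temperature, the output change S, with its sign retained, will be fitted to S = Smax·c/(K + c). Here c is concentration, Smax is the saturating change and K is an apparent dissociation constant.

**Decision.** The chosen aptamer must respond reproducibly in one direction, up or down, across expected skin temperatures. Below saturation we will report c = K·S/(Smax − S), using parameters for the patch's measured temperature.

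**Checks.** Reversal has little documentation beyond saline, so we will assume no particular crossover. Nonfaradaic impedance should show capacitance moving opposite to output. Flat candidates will be labeled silent, with binding left for calorimetry to decide.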